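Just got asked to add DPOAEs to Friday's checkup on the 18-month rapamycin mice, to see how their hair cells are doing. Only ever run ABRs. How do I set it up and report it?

Run DPOAEs just before the ABR under the same anesthetic, allowing 10 extra minutes. You need a probe microphone and two speakers, so check your rig and practice on a young mouse before Friday.

1. Keep the mouse at 37°C, check for wax, seal the probe and calibrate in the ear.
2. Set f2 to 8, 16, 24 and 32 kHz (or your ABR frequencies), with f2/f1 at 1.2.
3. Step L2 from 20 to 70 dB SPL in 5 dB increments, with L1 10 dB higher.
4. Record 2f1−f2, accepting responses 6 dB above noise. Repeat in a coupler to exclude equipment distortion.

Report thresholds and amplitudes at L2 = 55 dB SPL by frequency against age-matched controls, including noise floors and nonresponders. Old mice can keep normal emissions despite extensive outer hair cell loss, so add "hair cell survival was not assessed, and substantial loss cannot be excluded," and reserve cochleae for apex-to-base counts. If emissions vanish everywhere, reseat the probe and check for blockage.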